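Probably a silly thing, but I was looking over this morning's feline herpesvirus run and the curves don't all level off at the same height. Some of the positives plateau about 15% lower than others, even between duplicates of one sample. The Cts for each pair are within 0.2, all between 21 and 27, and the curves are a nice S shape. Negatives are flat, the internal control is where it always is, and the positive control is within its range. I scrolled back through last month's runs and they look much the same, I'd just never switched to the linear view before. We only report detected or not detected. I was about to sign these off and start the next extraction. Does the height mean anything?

No, a 15% difference in plateau height is normal, even between duplicates, and it doesn't affect your results. Go ahead and sign them off.

By the plateau, the reaction is running short of reagents and the product is competing with the primers and probe, so small differences in volume, well optics and sealing show up as different final heights. That makes height a poor guide to how much virus was there. The Ct is measured earlier, during the exponential phase, and your pairs agree within 0.2, with good curve shapes and all the controls behaving. You're only noticing the spread now because the log view compresses the top of the curves.

Height would be worth a look if a curve barely cleared the threshold or lost its S shape, or if the positive control's plateau fell steadily over several runs. You're seeing none of that, so there's nothing to repeat before you start the next extraction.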